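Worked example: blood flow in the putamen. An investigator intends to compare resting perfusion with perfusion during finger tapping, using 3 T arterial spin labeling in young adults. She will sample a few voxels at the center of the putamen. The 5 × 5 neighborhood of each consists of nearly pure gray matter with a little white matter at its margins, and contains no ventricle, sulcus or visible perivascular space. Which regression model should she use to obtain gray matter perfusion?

The choice depends on what the whole kernel contains. Where it includes cerebrospinal fluid (CSF), a model with only gray and white matter assigns any signal in the fluid spaces to tissue. A CSF term is then the default. In smoothed 3 T images of healthy adults, it changes gray matter estimates by about 10% in cortex and 30% in the choroid plexus, lowering them beside ventricles and sulci.

These putamen kernels have almost no CSF space to hold signal from any source. A third column of fractions would be close to zero throughout, and its coefficient would be unstable. Two tissues are enough.

The investigator should bring the gray and white matter fractions, pGM and pWM, into the perfusion image space. For each condition and delay, she solves the following by least squares over the kernel:

ΔM = pGM·mGM + pWM·mWM

Here ΔM is the control-minus-label signal, and mGM and mWM are the unknown tissue signals. She then converts mGM to perfusion in the usual way and compares tapping with rest.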